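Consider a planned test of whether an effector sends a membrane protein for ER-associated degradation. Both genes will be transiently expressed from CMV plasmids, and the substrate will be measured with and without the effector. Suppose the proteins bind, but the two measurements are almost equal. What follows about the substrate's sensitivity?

A verdict of resistance could misclassify a sensitive protein. If S is the substrate level without effector and R is the amount removed, fractional loss is R/S. A small fraction at one S does not establish the fraction at a lower S. For US11 and MHC class I in HeLa, strong expression can hide degradation, perhaps by outstripping the effector or the cell's machinery. Elsewhere this is a risk, so vary S. Transfect full, one-fifth and one-twentieth substrate doses, fixing effector and total DNA. If R/S rises, reject resistance and use the lowest reliably measurable level.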